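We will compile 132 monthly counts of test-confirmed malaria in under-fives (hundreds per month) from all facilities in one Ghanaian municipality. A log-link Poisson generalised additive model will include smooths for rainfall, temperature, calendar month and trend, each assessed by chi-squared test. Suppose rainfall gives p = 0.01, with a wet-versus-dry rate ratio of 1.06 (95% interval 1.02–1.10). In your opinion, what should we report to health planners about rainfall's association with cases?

I start with what a Poisson model suits: independent events arising at a rate that the predictors fully describe, so that the variance equals the mean. Do municipal malaria counts behave like that? Children share mosquito populations, infections seed further infections, and test stock-outs, net campaigns and missing facility returns move many cases at once. Smooth seasonal and trend terms won't absorb all of that.

How much extra scatter would matter? A ratio of 1.06 with that interval implies a log effect of about 0.058 and a standard error of about 0.019. Standard errors grow with the square root of the dispersion, so the interval reaches 1 once the variance is only about 2.4 times the mean. At 400 cases a month, Poisson allows scatter of just 5%. My rough expectation for unexplained variation in routine counts is 15–25%, which means a dispersion of 9–25 and standard errors three to five times larger. Even tripling gives an interval of roughly 0.95–1.19.

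I also expect neighbouring months to share their departures from the fit, because transmission and supply problems persist. That would probably widen the interval further. Meanwhile, the Poisson fit will tend to chase noise with overly wiggly smooths, so the 1.06 itself could move on refitting.

I would therefore not report rainfall as a significant predictor from this model. I would check the Pearson dispersion and residual autocorrelation, then refit with a negative binomial or quasi-Poisson model, allowing for serial correlation as needed. Most likely, the corrected interval will include 1. For now, I would tell planners that cases were estimated to be about 6% higher in wet conditions after allowing for season, temperature and trend, but that this analysis does not establish an association. That doesn't make rain irrelevant, since the calendar term absorbs much of the regular rainy-season rise.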